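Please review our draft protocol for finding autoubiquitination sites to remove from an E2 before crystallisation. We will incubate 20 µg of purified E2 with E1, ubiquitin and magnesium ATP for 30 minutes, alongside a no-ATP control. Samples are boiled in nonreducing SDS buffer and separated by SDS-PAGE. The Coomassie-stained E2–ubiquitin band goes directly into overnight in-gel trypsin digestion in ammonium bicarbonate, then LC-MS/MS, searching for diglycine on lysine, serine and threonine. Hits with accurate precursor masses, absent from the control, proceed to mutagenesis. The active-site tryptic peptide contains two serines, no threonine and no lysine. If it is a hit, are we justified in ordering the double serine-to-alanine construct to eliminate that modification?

The first step is to identify what the excised band contains. With E1 and ATP, an E2 loads ubiquitin onto its catalytic cysteine as a thioester. Nonreducing sample buffer largely preserves that bond, so much of the band is probably the normal charged intermediate, migrating at or near the position of any true autoubiquitination product.

Nothing in the protocol deliberately cleaves the thioester before digestion. Trypsin can therefore leave diglycine on the catalytic cysteine, adding 114.043 Da, exactly as it would on either serine in that peptide. Overnight incubation in bicarbonate will hydrolyse some thioester, but cannot be relied on to remove it all, and may also let the remnant migrate to the peptide's newly exposed amino terminus. Because the search allows only lysine, serine and threonine, either species would be assigned to serine by default.

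The acceptance criteria cannot catch this error. Accurate precursor mass does not distinguish positional isomers, and the thioester requires ATP, so it too is absent from the control. The familiar iodoacetamide artefact of the same mass can be dismissed because no alkylation is performed. A genuine serine ester remains chemically possible, but the proposed hit could appear without one. Mutating both serines would then leave the cysteine modification available while risking changes to the very active site being crystallised.

The useful distinction is that DTT cleaves thioesters while largely sparing oxyesters and isopeptides. The protocol should therefore treat the finished reaction with DTT near neutral pH before heating, run a reducing gel, and digest only the conjugate that survives. The search should also allow diglycine on cysteine and the peptide amino terminus, with serine accepted only when fragment ions localise it there.

A hit from the current draft would not justify ordering the double mutant, because it is more likely to be misassigned catalytic charging than serine autoubiquitination.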